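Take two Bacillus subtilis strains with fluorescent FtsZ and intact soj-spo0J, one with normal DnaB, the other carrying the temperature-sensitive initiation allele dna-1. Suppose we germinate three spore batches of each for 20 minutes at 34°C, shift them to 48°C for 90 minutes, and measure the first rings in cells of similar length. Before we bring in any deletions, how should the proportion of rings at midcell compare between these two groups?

A germinating spore begins with a completed chromosome and no active forks, so we can follow its first round of replication and its first Z ring together. DnaB is needed to load the replicative helicase, and the dna-1 protein fails at 48°C. We might wonder whether the 20 minutes at 34°C lets the mutant initiate, but that time is taken up by germination and early outgrowth, and few cells will have reached initiation before the shift.

With normal DnaB, the chromosome replicates and the copies move apart, relieving nucleoid occlusion at the centre while the Min system discourages rings near the poles. The dna-1 cells still elongate and assemble FtsZ, but they keep one unreplicated nucleoid near the middle, so their rings usually form to one side of it. Because we compare cells of similar length, size will not account for the difference.

We therefore expect a much lower proportion of midcell rings with dna-1 in all three batches: roughly a tenth to a fifth, against roughly 80–90% with normal DnaB.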